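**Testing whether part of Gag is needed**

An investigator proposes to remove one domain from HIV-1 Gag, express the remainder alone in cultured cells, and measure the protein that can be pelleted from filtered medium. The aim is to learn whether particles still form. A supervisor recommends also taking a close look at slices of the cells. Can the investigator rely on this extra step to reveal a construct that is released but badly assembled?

Yes. With a working full-length control, thin-section electron microscopy reveals gross misassembly that pelleting conceals. Omitting it can make an important domain seem expendable. In HEK293T cells, Gag deprived of its capsid N-terminal domain is recovered as a visible band, but the cells bear dense membrane patches in place of recognizable particles.

Prepare mutant, full-length and empty-vector cultures in one transfection. Collect their medium at 48 hours, fix the cells with 2.5% glutaraldehyde, and study 60–80 nm sections at 50,000× beside the pellet blot. An experiment in which full-length Gag shows no spheres, normally some 100 nm across, must be repeated.

The comparison detects the defect without identifying what carries Gag into the pellet. Irregular particles might bud and escape notice in sections, so a statement that none are released also calls for imaging mutant and control pellets resuspended without detergent.

Accept particle formation when spherical buds and free particles accompany the band. When patches alone accompany it, report sedimentable Gag and abnormal assembly for the system tested.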